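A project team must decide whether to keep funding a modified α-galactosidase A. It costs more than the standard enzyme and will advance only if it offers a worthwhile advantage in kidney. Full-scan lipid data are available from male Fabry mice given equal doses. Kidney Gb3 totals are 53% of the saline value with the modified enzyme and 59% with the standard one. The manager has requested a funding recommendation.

**Do these totals justify stopping?**

No. Mono- and di-hydroxylated Gb3 barely respond to enzyme in mouse kidney. If they contribute 50 percentage points, the responsive remainders are 3 and 9, a threefold advantage.

**Which calculation should guide funding?**

Extract all three hydroxylation classes, normalized to internal standard and protein. Sum non-hydroxylated Gb3 per mouse and estimate the enzymes' geometric mean ratio with its confidence interval.

**What else does the manager need?**

Show each hydroxylated class relative to saline. This reveals remaining storage and checks a pattern whose supporting evidence is still thin.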